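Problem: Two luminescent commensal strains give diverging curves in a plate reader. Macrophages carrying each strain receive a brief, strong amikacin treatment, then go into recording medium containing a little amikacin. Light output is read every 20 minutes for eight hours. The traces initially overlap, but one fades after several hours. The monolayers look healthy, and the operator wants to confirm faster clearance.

Action: Remove amikacin from the recording medium before interpreting the curves. Even dilute aminoglycoside enters macrophages with ingested fluid and can suppress the more susceptible strain, whether you measure light or colonies.

Keep the brief kill, rinse three times, and record without antibiotics, dividing each trace by its post-rinse value. Extracellular bacteria also glow, so plate supernatants and lysates from companion wells early, midway, and last. If supernatants contribute appreciably, improve the rinses or shorten the run. Accept faster clearance only if it persists without the drug.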